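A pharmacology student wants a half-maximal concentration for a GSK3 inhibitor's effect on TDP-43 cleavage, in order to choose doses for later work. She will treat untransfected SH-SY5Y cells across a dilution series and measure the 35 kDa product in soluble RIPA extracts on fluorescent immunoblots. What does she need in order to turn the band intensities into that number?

Ordinarily she would fit whatever her TDP-43 antibody gives, but strong full-length signal can accompany mere noise at 35 kDa. Each response equals treated fragment signal divided by vehicle fragment signal, so an unmeasurable denominator ruins the curve. Abcam ab57105 detects this faint band, while Proteintech 10782-2-AP does so unreliably. Evidence is limited and differs between labs, so she should start with ab57105 but compare both on her extracts, including a TDP-43 knockdown. She should fit only a measurable band that falls with knockdown, and otherwise report the fragment as undetected, not absent.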